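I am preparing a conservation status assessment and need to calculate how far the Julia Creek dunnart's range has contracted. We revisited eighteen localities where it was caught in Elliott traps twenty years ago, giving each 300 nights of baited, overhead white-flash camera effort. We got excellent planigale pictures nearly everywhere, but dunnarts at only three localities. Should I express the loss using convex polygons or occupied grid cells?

Calculate neither yet, because changing equipment could explain the entire contraction. These cameras can record planigales readily while detecting your species roughly a tenth as often as Elliott traps. At independently confirmed occupied sites, divide dunnart events by working camera-nights to obtain p. Each locality's chance of detection was 1 − (1 − p)^300, plausibly only about 15%. If it is that low, mark the fifteen blanks unresolved and box-trap them over several sessions before mapping losses. Other groups report mixed results, so verify the difference by alternating both methods where dunnarts persist.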